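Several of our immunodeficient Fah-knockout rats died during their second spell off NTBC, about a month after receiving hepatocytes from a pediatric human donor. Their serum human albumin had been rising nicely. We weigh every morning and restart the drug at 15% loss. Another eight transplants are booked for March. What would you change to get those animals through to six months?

Most people would tighten the trigger to 10%, but expect heavy losses even then, because rat weight does not reliably reflect liver injury. Let the calendar decide instead. Starting one week before surgery, give 0.2 mg/L NTBC for seven days, then 5 mg/L for four, and keep repeating. Rescue sooner for illness or weight loss, but never later, as nine-day stretches can kill roughly half. These timings are not widely validated, so check survival, enzymes and fibrosis over repeated cycles in a few untransplanted rats before March.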